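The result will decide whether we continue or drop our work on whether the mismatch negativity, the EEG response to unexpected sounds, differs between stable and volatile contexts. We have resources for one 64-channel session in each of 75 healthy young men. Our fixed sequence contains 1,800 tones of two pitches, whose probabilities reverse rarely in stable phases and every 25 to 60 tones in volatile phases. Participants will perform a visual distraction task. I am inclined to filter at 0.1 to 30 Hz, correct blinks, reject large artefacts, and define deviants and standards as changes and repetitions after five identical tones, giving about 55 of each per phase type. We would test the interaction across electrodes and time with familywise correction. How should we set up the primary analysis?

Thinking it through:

Your interaction is a difference between two differences, so it carries the noise of four averages. If single-trial noise is around 10 microvolts, 55 trials per cell give about 2.7 microvolts of error per person, or 0.31 across 75 men, before any true individual variation. A plausible modulation of half a microvolt would then sit only 1.6 standard errors from zero. You would usually miss it even with one test, and more often after correction across electrodes and time.

Some of that noise is avoidable. Requiring five identical tones discards many usable events, since two repetitions already establish an expectation. Shorter runs give a somewhat smaller mismatch response, but doubling the trials would cut the error by about 30%. A 0.1 Hz cutoff also admits slow skin and electrode drifts that survive artefact rejection. A 1 Hz cutoff removes much of this while largely preserving a deflection lasting about 100 milliseconds, although it can distort slower components.

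You could also get an interaction without any effect of volatility if stable deviants follow longer runs, because the repeated pitch would be more adapted. Your fixed sequence would repeat that imbalance in everyone, so run lengths need matching. Blinks and attention worry me less, since correction handles the former and the visual task limits the latter.

I would therefore make the primary analysis a single preregistered interaction test on mean frontocentral amplitude from about 150 to 230 milliseconds, filtered at 1 to 30 Hz, with changes and repetitions defined after at least two identical tones. Balance run length and pitch across phase types, and fix the smallest effect worth pursuing beforehand, dropping the project only if the confidence interval excludes it. I am fairly confident that your original pipeline risks missing a real effect, though less sure how much sensitivity each change will recover.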